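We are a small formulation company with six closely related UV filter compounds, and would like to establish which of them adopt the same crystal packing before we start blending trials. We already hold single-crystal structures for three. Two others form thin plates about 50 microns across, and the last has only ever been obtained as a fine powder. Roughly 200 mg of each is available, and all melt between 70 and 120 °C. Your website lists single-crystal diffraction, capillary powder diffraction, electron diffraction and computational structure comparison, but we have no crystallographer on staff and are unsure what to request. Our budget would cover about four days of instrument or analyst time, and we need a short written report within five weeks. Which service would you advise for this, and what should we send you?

We would advise capillary powder diffraction on all six, followed by computational comparison with your three known structures. Allow one day for powders, up to two for single-crystal work on the plates, which are probably large enough, and one for comparison and reporting.

Similar patterns suggest shared packing, but differing ones do not exclude it. If the powder-only compound remains ambiguous, we would discuss redirecting time to electron diffraction.

Please send about 20 mg of each from the batches you will blend, plus unground plates, in mother liquor if available. Include the three structure files (CIFs), chemical drawings, melting points, crystallisation solvents and safety data sheets, and state your five-week deadline.

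Keep the samples cool and dark, and leave any grinding to us, since it can change the crystal form.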